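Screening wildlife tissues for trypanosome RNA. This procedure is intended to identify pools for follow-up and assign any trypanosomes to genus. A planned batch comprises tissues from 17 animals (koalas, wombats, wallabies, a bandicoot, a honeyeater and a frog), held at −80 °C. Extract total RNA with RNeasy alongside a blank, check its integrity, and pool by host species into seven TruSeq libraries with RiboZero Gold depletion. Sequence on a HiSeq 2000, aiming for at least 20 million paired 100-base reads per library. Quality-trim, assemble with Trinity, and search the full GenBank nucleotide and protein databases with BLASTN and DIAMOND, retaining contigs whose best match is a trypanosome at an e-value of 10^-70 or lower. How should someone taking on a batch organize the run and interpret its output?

The readout responds to assembled RNA sequence that resembles a trypanosome more than anything else in GenBank. Conserved host, fungal or other protist transcripts could pass the e-value threshold, but searching the full databases lets their closer relatives win. An uninfected pool should therefore yield no retained contigs, apart from an occasional mislabelled reference or related kinetoplastid, which inspection of the alignments should expose.

Depletion could hide signal by removing parasite ribosomal RNA. However, RiboZero Gold targets mammalian sequences, and removal of divergent trypanosome rRNA would have to be nearly complete, with abundant messages such as tubulin also missed. That is unlikely except in light infections, where pooling and the need to assemble a contig already limit detection.

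Carryover from a strongly positive pool could supply real trypanosome sequence to a negative one. Index misassignment is low on the HiSeq 2000, so this matters mainly for trace signals identical to those in a much stronger library.

The procedure suits its purpose. The operator should record each pool's animals and tissues, retain individual RNA aliquots, check integrity before pooling comparable amounts, carry the blank through, and index and assemble the seven libraries separately. Each retained contig should be reported with its gene, length, identity, read support and best non-trypanosome match. Clear Trypanosoma matches, especially across several genes, justify genus assignment and follow-up by 18S or gGAPDH RT-PCR and sequencing of individual animals. Other pools should be reported as not detected, which does not exclude infection.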